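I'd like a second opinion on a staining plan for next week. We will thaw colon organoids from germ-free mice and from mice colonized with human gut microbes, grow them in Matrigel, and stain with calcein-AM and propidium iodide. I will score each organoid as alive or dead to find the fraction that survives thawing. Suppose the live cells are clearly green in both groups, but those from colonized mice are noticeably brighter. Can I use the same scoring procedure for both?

Go ahead with ordinary live/dead scoring, and use one procedure for both groups. Your question is whether each organoid is alive, and a clearly positive cell counts as live however bright its neighbors are.

The brightness gap becomes a problem when someone uses it to compare P-glycoprotein efflux. Colon organoids from colonized mice look brighter than germ-free ones, which suggests less pumping, although colon tissue from colonized mice has more of the pump. The signal depends on esterase cleavage as well as efflux, and apical-in organoids pump into their own lumen, so brightness can't rank pump activity. You are making no efflux claim, and the live cells in your dimmer group are still plainly positive, so the gap doesn't change your answer.

Here is how I would run it.

1. Thaw and culture both groups side by side, and stain them after the same recovery time.

2. Apply calcein-AM and propidium iodide according to your usual viability protocol, with the same concentrations and incubation for every well.

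3. Choose imaging settings that show the live cells clearly in both groups, and keep them throughout.

4. Score calcein-positive cells that exclude propidium iodide as live, and cells with propidium iodide-positive nuclei as dead. Decide beforehand how you will classify an organoid containing both, and apply that rule to every sample.

5. Count each organoid once. A very bright organoid earns no more weight than a moderately bright one.

6. For each culture, divide the number of live organoids by the total number scored, and compare those fractions between groups.

You need no pump inhibitor or transport assay for this purpose. Stain as planned and report the surviving fraction for each group.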